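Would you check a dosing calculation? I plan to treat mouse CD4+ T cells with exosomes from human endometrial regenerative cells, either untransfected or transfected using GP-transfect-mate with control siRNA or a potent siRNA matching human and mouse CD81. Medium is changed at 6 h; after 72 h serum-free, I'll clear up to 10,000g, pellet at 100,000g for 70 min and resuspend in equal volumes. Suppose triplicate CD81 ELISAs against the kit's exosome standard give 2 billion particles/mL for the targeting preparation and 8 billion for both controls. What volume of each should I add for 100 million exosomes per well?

Taken at face value, your readings give 50 µL of the targeting preparation and 12.5 µL of each control. But the ELISA measures CD81 and converts that signal to particles using a standard of ordinary exosomes. It relies on your vesicles carrying about as much CD81 each as the standard does, and your siRNA removes that very protein from the producing cells.

Vesicles with little CD81 will be undercounted or missed. A 75% knockdown, quite ordinary for a potent siRNA over 72 hours, could explain the whole fourfold difference with no change in particle number. For your calculation to hold, secretion would have to fall fourfold while CD81 per vesicle stayed unchanged, which is unlikely because cells can release vesicles without CD81. If the yields are really similar, 50 µL would deliver about 400 million particles, and a dose effect could look like an effect of CD81 loss.

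There is also a chance that siRNA carried in the vesicles or in pelleted transfection complexes will silence CD81 in the mouse T cells, since it matches their sequence. The medium change reduces leftover complexes, and primary T cells are hard to transfect, so this is a lesser concern. Checking their CD81 would show whether it matters for your interpretation.

I wouldn't use 50 µL, and the right volume for the targeting preparation can't be obtained from this ELISA. Count all three preparations by a CD81-independent method such as nanoparticle tracking analysis, with a cell-free transfection blank processed alongside and total protein as a rough cross-check. The volume in µL is then 100 divided by the concentration in billions per mL. If the controls are confirmed at 8 billion/mL, use 12.5 µL of each, and I would expect the targeting preparation to need much nearer that than 50 µL. Keep the ELISA as evidence of CD81 depletion per counted particle.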